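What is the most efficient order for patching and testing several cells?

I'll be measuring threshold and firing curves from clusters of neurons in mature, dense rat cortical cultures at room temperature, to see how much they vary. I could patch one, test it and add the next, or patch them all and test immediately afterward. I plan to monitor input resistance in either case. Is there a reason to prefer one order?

Seal them all first, then wait 10 minutes before testing. Both of your versions put measurements just after a pipette approach, and in these cultures the approach itself changes the surrounding cells.

Fluid leaving the tip and indentation of the membrane open mechanosensitive channels. The resulting calcium plateau spreads, mainly through gap junctions, over hundreds of micrometers. Expect it to reach around a third of neighbors, although that share varies a lot. A minute or two afterward, those cells reach threshold about 2 mV lower, and the ones that fire trains fire faster. Since only some cells shift, this distorts exactly the variation you want to describe. Your resistance monitor won't warn you, because input resistance doesn't clearly change.

The neighbors return to about baseline if you leave them alone, and sealing everything first lets one pause cover the cluster. Drop cells that are injured or break in prematurely, and reset the clock if you replace one. Then run all your firing curves, starting 10 minutes after the final seal.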